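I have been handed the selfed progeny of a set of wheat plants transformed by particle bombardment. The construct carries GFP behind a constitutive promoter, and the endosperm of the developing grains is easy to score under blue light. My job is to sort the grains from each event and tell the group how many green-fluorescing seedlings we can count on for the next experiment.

I would be sorting on one tissue and promising expression in another. Endosperm and embryo normally inherit the same inserts, but a glowing endosperm can accompany a dark seedling, even with this promoter. My count would probably run about a tenth high overall. Many events would lose almost nothing, and a few could lose everything. A tidy 3:1 endosperm ratio won't tell me which.

So each event gets a test first. I'll isolate embryos 20–25 days after anthesis, including some from dark grains, and germinate them for a few days, keeping each paired with its endosperm score. I'll tally both positive (a), endosperm only (b), embryo only (c) and neither (d).

From N bright grains I can then expect N × a/(a+b) expressing seedlings. If n bright grains show no mismatch, the 95% upper limit on failure is about 3/n, so thirty perfect matches still allow 10%.

I'll keep several independent events, because extra sowing cannot rescue one whose seedlings never express. The final pick will be made on the seedlings.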